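Mass spectrometry imaging is meant to show where neuropeptides lie in a brain. I read that even snap-frozen tissue gives too little intact peptide and too many fragments, because enzymes work until it freezes and probably restart on thawing. Heating first stops them. So a sample I call preserved may still be changing.

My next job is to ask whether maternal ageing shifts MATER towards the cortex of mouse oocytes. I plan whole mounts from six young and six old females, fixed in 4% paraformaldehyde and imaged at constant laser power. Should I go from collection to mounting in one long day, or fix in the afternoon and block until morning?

The second option leaves supposedly stable material standing, which lets any unfinished process run on. I would be trusting fixative as the imagers trust freezing, although my risk is probably drifting protein, so their heat treatment is no remedy. A night in buffer, like a long antibody incubation, can give MATER a false cortical ring. Rings in both groups could bury an age difference.

I'll take the long day: 30 minutes of fixation, 30 of permeabilisation, brief washes, and an hour per antibody at room temperature. Reports of the ring are inconsistent, so I'll also leave spare cells overnight before staining, and check whether their edges brighten relative to their centres.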